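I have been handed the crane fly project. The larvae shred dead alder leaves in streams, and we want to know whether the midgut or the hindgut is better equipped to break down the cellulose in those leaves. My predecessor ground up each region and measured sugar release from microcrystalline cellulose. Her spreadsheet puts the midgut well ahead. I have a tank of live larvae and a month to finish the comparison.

What can a leaf fragment actually touch? In the midgut it travels inside the peritrophic membrane, away from the epithelium. Her homogenates include epithelial enzymes, so if most midgut cellulase stays in the tissue while hindgut cellulase is among the food, her ranking could be backwards. I need contents and walls assayed apart.

I will weigh fresh larvae, slit each region in cold buffer at its luminal pH, open the peritrophic membrane, and rinse without scraping. Fluid and every leaf fragment go in one tube, and the wall goes in another. Only then will I sonicate and spin. Enzymes cling to food, so I will also wash the pellets and extract them with mild detergent.

I will assay both extracts at the regional pH against blanks. For each, I multiply µmol sugar per minute by extract volume over assayed volume, then divide by larval mass. Summing extracts, and then hindgut compartments, gives the luminal totals to compare.

Evidence for such reversals is thin, so each region's luminal share must tell me whether her ranking holds in these larvae.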